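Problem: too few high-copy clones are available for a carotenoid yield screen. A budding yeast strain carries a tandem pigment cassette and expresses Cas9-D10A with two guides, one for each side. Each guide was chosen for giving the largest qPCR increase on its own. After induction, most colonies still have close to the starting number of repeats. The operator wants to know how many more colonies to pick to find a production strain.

Likely cause: the two strong nicks may be working against each other. Such pairs can be less than additive or fail completely, so extra picking would mostly sample more short arrays.

Remedy: weaken one side before enlarging the screen. Retain the better guide and replace the other with one giving about a third to half of the retained guide's rate in this strain. Try a barely active guide too, as it may be a powerful partner.

Check: compare the old pair, new pairs, single guides and a no-guide control in triplicate over about three days of induction. Calculate (final copies − initial copies) / generations, where generations are the sum of log2(final density / initial density) across passages. Proceed with the greatest absolute gain. This check matters because evidence is limited and pairs vary widely.

Screen size: type a small batch of colonies from the winning culture, then divide the number of expanded clones needed by the fraction that qualify. Confirm tandem structure with long reads and rank by pigment yield, which may peak at intermediate dosage.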